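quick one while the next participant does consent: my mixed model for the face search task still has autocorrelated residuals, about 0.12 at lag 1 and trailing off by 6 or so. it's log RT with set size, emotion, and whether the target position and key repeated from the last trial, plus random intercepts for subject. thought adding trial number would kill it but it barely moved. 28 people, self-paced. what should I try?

Most likely each person's speed wanders with attention and fatigue, which one shared trial slope can't capture. It's common and mild, so keep testing as you are. Afterwards, try these in order:

1. Give each subject their own time course. Start with random slopes for scaled trial number, then try a factor smooth in mgcv's bam: s(trial, subject, bs="fs", m=1), with subject as a factor. Slow waves in individual residual plots point to this fix.
2. Add the previous trial's log RT, centred within subject, for short-range carry-over. Compute it before dropping trials, and reset it at breaks.
3. If residuals spike after errors or pauses, add a post-error term and drop the first trial or two of each block.

Recheck the ACF within subjects after each step. If it persists, replace previous RT with AR(1) errors, using rho around 0.12 and AR.start marking block starts in bam. Check the corrected residuals, since the raw ones will still look correlated.

Also add by-subject slopes for emotion and set size, as omitting those can inflate false positives much more than this autocorrelation will. If conditions were randomised and your estimates hold steady, a little leftover correlation is fine.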